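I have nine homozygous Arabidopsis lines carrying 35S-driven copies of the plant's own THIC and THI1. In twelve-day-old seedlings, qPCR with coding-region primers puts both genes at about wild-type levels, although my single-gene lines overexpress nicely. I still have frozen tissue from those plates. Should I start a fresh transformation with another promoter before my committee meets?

Keep the nine lines, and tell your committee that the transgenes may be active and thiamin substantially raised, pending measurement. Double lines can show normal totals with over tenfold more free thiamin. The likely, though unproven, reason is reduced native expression, even of THI1, which lacks THIC's riboswitch. Your primers add both sources together.

Rerun the cDNA with primers for transcribed regions unique to each construct, using wild type as the negative control. Measure thiamin, thiamin monophosphate and thiamin pyrophosphate separately in the frozen tissue by LC–MS/MS. Suspect silencing only if transgene transcripts are absent and metabolites look wild-type.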